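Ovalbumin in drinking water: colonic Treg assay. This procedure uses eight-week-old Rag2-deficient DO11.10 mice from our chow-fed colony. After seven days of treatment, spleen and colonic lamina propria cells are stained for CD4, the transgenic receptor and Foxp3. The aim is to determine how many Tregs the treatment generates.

1. Sample both tissues and thymus in untreated littermates. Their gut Foxp3+ percentage can exceed wild type, even with no thymic and hardly any splenic Tregs.
2. Run treated and untreated groups on both chow and purified diet, ideally assigning diets before weaning. Purified diet reduces this background but leaves some.
3. Compare counts and percentages within each tissue and diet, since assuming zero inflates induction.
4. Never assign origin by Helios, Neuropilin-1 or demethylation, because background cells can appear thymic on all three.
5. Verify the baseline locally, because other laboratories' findings are mixed.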